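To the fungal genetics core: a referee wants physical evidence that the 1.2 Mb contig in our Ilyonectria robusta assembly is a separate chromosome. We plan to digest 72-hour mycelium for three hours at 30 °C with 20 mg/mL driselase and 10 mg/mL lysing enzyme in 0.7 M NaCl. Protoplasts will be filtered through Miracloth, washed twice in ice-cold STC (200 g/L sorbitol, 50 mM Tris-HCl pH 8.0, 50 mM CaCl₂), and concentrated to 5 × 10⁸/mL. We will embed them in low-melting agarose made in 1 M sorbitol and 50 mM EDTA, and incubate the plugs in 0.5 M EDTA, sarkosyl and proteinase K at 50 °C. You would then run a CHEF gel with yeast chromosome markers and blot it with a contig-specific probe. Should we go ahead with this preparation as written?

We need the chromosomes to stay inside intact cells until they are supported by agarose and protected from nucleases, so the first concern is bursting once the wall is gone. The 0.7 M NaCl provides roughly 1.3 osmoles per litre. Our 200 g/L sorbitol is about 1.1 M, and with the Tris and calcium chloride it gives similar support. The agarose contains 1 M sorbitol plus EDTA, so the protoplasts face no large osmotic drop at any transfer.

Crude wall-digesting enzymes can carry nucleases, but these remain outside intact membranes and are diluted by two washes. Calcium deserves a closer look, since STC could use up much of the EDTA in the agarose. At that stage, though, the DNA is still enclosed in nuclei. When sarkosyl opens the cells, it arrives with 0.5 M EDTA, ten times the calcium concentration even in undiluted STC, and with proteinase K to destroy the nucleases. The protease remains active enough under these standard conditions.

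Older hyphae can resist digestion, so 72-hour mycelium might release fewer protoplasts. However, we filter out undigested material and concentrate to a defined count, so a poor yield would be obvious and would mean fewer plugs. Assuming a genome near 60 Mb and equal volumes of cells and agarose, a 100 µL plug holds about 1.6 µg of DNA or more, which is ample for blotting.

Finally, 1.2 Mb lies comfortably within the yeast marker range. Larger chromosomes need not separate from one another, because if our contig belongs to one, the probe will light up the unresolved region. Random breakage would give a smear, which we would not mistake for a discrete band near 1.2 Mb.

I am fairly confident that this will give suitable plugs, and we should go ahead as written.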